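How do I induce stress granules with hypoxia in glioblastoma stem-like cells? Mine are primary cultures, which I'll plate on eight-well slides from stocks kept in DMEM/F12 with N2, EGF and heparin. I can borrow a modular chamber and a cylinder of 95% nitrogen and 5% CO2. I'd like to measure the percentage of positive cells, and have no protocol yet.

Best answer: It's easy to plan the gas carefully and simply inherit the liquid from routine culture. But media are formulated for growth, and some of what they provide can mask a reaction to stress. Yours provides about 0.5 mM sodium pyruvate, so you could achieve excellent hypoxia, see almost nothing, and blame the borrowed chamber.

Pyruvate can inhibit hypoxic granule formation in glioblastoma cells, although the evidence is limited and the mechanism unproven. An hour before you start, rinse into serum-free, pyruvate-free DMEM with high glucose and glutamine. Take out half the medium, flush for ten minutes to get below 1% oxygen, and allow one hour in total, which can bring out granules in most cells. Fix immediately and count foci containing both TIAR and G3BP2. On your first run, include growth medium and the new medium with 1 mM pyruvate restored, and keep a matching slide in normoxia.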